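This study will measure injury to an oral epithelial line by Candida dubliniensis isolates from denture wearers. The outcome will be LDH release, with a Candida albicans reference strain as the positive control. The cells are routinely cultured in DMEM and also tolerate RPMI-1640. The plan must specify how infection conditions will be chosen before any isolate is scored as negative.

A positive reference will not establish sensitivity to weaker strains. Vaginal C. albicans isolates can filament poorly in shaken, serum-free DMEM while the reference forms hyphae, and most filament in buffered RPMI. For our species, missed damage is only a risk, and RPMI's benefit is unproven.

We will therefore pilot five isolates and the reference in both media, without serum or phenol red, at one yeast per 100 cells and one higher dose. Hyphae and 24-hour LDH will be assessed with medium-matched uninfected and lysis controls. Clear, concordant signals will justify DMEM, whereas damage confined to RPMI will commit us to RPMI.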